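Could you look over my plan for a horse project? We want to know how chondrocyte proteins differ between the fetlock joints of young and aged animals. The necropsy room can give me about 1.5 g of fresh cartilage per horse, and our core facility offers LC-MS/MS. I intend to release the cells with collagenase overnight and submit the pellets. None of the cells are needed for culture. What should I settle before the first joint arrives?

Make one change: lightly fix the cartilage before it meets any enzyme. Live chondrocytes remodel their proteins during isolation, so your age comparison would partly measure their response to digestion. Hurrying or blocking translation still leaves signaling and degradation running.

At necropsy, put fragments straight into 0.1% paraformaldehyde for 2 hours at 4°C. Avoid histology's 4%, which may hinder digestion and extraction. Wash in PBS, then digest at 37°C with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with agitation. Strain, pellet, wash thoroughly, and lyse in 5% SDS for S-Trap digestion. Lightly fixed cartilage still releases its cells, and data-independent acquisition can quantify about 7,000 proteins.

Confirm that this works in horses by splitting cartilage from several animals, fixing one half before digestion and the other afterward. The halves fixed first should retain BNIP3 and CDKN1C and contain much less HMOX1, NOS2 and MMP3. Otherwise, fix sooner and cut smaller. Treat the result as an approximation of the joint, since agreement with an undigested proteome is unverified.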